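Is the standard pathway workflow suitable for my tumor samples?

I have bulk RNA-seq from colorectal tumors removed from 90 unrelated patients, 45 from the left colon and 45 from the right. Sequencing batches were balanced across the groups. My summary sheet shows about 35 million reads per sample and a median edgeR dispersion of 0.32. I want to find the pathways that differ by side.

Best answer: Yes, use ordinary gene-set enrichment analysis with phenotype permutation. False enrichment driven by read count is a concern when replicates are extremely alike, especially at dispersions around 0.01 or less, because abundant genes then get extreme signal-to-noise scores that label shuffling erases. At your 0.32, scores plateau by a few tens of reads, so this gives you no reason to switch to a preranked analysis. Normalize by median of ratios, keep the default ranking, permute the left and right labels 1,000 times, and judge sets by false discovery rate.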